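A small bump on a DNA sizing trace can look like a distinct population of cells. With long repetitive sequences, however, it may disappear when the copying reaction is done afresh, possibly because only a few molecules seed each reaction. Feeding the original product through the analyser again merely redraws the bump.

Marine biologists can be similarly reassured. Their RNA data may suggest that plankton switch seasonally from photosynthesis to eating, however often the data are resampled. Another reference database can abolish the switch, probably by recognising different genes. Both checks reuse the very thing on which the finding depends.

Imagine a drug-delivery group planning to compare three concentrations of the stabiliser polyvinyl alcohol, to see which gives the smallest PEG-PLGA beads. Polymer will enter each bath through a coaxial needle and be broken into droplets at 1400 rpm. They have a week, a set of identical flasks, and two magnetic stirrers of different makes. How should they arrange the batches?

Here the thing reused is the stirrer. Leave each recipe on one machine, and every repeat will faithfully reproduce that machine's contribution. Whichever recipe lands on the stirrer that makes finer droplets gains an unearned advantage, and the wrong concentration may win.

The evidence is narrow, but two stirrers set alike can produce beads differing in diameter by about a third, perhaps owing to their motors or magnets. Doubling the stabiliser from 2.5% to 5% changes it by only about a tenth. The machine thus belongs among the experimental variables, even when repeats agree and a calculation says its speed couldn't be far enough off. The group should pick one stirrer, fix the flask, bar and needle, and make three independent batches of every recipe there.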